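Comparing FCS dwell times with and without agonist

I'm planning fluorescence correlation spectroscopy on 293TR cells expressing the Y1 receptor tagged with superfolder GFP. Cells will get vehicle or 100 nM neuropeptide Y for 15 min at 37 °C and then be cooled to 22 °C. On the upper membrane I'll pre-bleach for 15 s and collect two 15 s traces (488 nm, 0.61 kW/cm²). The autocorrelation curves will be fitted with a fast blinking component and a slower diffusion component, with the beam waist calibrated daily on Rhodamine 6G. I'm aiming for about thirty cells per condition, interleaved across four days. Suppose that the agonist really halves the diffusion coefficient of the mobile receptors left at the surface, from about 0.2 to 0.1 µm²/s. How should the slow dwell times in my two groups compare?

For two-dimensional diffusion, the dwell time is ω²/4D, where ω is the beam waist radius. Taking a waist of roughly 0.2 µm, 0.2 µm²/s gives about 50 ms and 0.1 µm²/s gives about 100 ms. Each 15 s trace covers roughly 150–300 dwell times, which is adequate when you average thirty cells. Internalisation may reduce the number of surface receptors, but that mainly changes the amplitude of the curve.

Could superfolder GFP blink or bleach in a way that hides the difference? Blinking would have to approach the diffusion timescale, whereas GFP flicker typically takes tens to hundreds of microseconds, around a hundred times faster or more, and you fit it separately. Bleaching would have to destroy much of the fluorescence during a single transit. At your low intensity, survival in the spot should be roughly a few hundred milliseconds or longer, and superfolder GFP has the same chromophore as enhanced GFP and broadly similar photostability. Bleaching might trim the longer dwell time slightly, but it would not erase a twofold difference. Both groups also share the tag, temperature and pre-bleach, and interleaving spreads daily variation between them.

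The NPY-treated cells should show slow dwell times about twice those of the vehicle cells, roughly 100 ms against 50 ms, with the exact values set by your calibrated waist.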